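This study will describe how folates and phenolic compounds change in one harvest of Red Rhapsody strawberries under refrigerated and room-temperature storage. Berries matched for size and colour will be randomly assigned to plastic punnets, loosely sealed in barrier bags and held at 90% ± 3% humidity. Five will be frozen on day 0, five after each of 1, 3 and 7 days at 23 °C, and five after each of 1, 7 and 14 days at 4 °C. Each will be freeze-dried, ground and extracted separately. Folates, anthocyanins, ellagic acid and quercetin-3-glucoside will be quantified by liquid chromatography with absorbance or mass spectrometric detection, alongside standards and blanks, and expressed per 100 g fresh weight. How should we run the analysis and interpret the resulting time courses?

Because your results are per fresh weight, the first thing to consider is water loss, which raises concentrations without any synthesis. A 5% weight loss gives about a 5% rise, whereas a spurious 30% rise needs a loss of about 23%. In bags at 90% humidity, I would roughly expect a few percent, perhaps approaching ten after a warm week. That matters only for small changes, and weighing each berry on day 0, at sampling and after drying lets you correct for it.

Decay is the other concern. Strawberries often mould within a week at 23 °C, so that last point may partly reflect fungal metabolism and tissue breakdown. Record condition and flag affected berries rather than replacing them with sound ones. The earlier and refrigerated samples should be much less affected.

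The design should give the descriptive time courses you want. Extract folates in dim light with an antioxidant, deconjugate the polyglutamates, and quantify the vitamers, chiefly 5-methyltetrahydrofolate, preferably with labelled internal standards. Extract phenolics in acidified aqueous methanol, and state whether ellagic acid is free or measured after hydrolysis, since ellagitannin breakdown can raise the free form. Convert powder concentrations to fresh weight using each berry's own dry matter fraction. Analyse the seven groups with berry as the unit, comparing each with the shared day 0 and comparing temperatures directly at days 1 and 7. Anthocyanins will probably rise at 23 °C and change more slowly at 4 °C, while the directions of the other compounds are for the data to show. Read changes that survive the weight correction as net accumulation or loss in this harvest under these storage conditions.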